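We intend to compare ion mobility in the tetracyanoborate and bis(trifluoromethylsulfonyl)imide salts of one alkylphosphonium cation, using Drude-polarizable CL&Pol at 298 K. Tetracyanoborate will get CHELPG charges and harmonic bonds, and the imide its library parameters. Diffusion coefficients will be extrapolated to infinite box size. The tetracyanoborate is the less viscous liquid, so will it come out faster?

Most people would ask about finite-size effects, which your extrapolation already covers. My concern is the meeting of buried atoms, charges inferred from outside, and inducible dipoles. An outside view leaves the interior charges loosely defined, and the dipoles probably reinforce the resulting errors in the field at close range.

Both anions have buried atoms, so this argument can't tell you which will suffer. In practice, the imide model is acceptable as it stands, whereas CHELPG tetracyanoborate aggregates when polarized, even if it looks fine beforehand. Its liquid diffuses around four to seven times too slowly. Expect the order to be reversed, with the more fluid salt appearing several times more sluggish.

Give tetracyanoborate atomic dipole moment corrected Hirshfeld (ADCH) charges instead, and leave the imide's alone. Compute them from the optimized anion's wavefunction, average equivalent sites, and enforce q_B + 4q_C + 4q_N = −1 before attaching Drudes. In that liquid, reduce Lennard-Jones well depths only between cations and anions. Reducing them all lowers the density and makes diffusion ten to twenty times too fast, so check density against experiment even when the ranking looks right.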